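A hasty reader would take a dark fibroblast in a reporter mouse's injured heart to be inactive. Yet soon after a heart attack, the fluorescent reporter misses most cells containing the activation protein αSMA, probably because it lags behind the protein. The negative fraction is full of activated cells.

In flies, a genetic driver named for the peptide sNPF lights some brain regions reliably but rarely marks the clock neurons containing that peptide, possibly because it copies only part of the gene's regulation. In both cases, convincing positives conceal a subgroup that the label barely reaches.

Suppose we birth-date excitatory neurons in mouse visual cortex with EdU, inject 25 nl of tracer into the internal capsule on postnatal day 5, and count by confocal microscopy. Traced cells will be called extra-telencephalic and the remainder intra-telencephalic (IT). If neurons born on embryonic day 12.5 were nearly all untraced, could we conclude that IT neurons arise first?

The tracer corresponds to the reporter, and the earliest neurons may be its overlooked clock cells. In somatosensory cortex, such injections mainly label neurons born on day 13.5 and miss the day 12.5 cohort, which also lacks callosal labeling. Calling that cohort IT can reverse the apparent birth order. Suspect the same here.

Waiting helps the heart reporter, but this remedy depends on acting early. Immature IT neurons send axons into the corpus callosum, and many later lose them. Saturate that tract on postnatal day 5 with 0.5% fluorescent cholera toxin B, starting with 460 nl at each of two sites. Pilot coordinates for visual cortex, and check for almost no overlap with subcortical tracing. On day 10, score callosally traced neurons in the opposite hemisphere as IT, and list those negative by both routes separately.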